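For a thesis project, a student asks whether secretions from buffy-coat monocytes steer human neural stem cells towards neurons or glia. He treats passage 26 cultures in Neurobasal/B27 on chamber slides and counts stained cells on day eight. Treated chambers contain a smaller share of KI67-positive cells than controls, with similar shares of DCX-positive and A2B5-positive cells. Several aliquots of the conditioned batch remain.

**Does the fall in KI67 make the unchanged lineage markers trustworthy?**

No. It shows only that proliferation responds. Neurobasal/B27 can mask increases in DCX and A2B5 while leaving that response intact. He should describe his finding as limited to this base and passage, with masking unresolved.

**Would changing the medium be enough?**

It might restore a DCX response, but extended passaging can eliminate the A2B5 increase. He could then wrongly conclude that monocytes promote only neuronal differentiation. He needs younger cells as well, however normal the stem cell markers look.

**How should he use the remaining aliquots?**

He should treat cells below passage 10 in KnockOut DMEM/F-12 with 2% B27, beside the same cells in Neurobasal/B27. Each base receives 5%, 12.5% and 25% for eight days, with dose-matched incubated blanks and a positive control for differentiation. After independent repeats, the interactions in percent positive ~ conditioning × basal medium × dose + (1 | experiment) test whether the base matters. That check is necessary because the advice rests on limited evidence from one line.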